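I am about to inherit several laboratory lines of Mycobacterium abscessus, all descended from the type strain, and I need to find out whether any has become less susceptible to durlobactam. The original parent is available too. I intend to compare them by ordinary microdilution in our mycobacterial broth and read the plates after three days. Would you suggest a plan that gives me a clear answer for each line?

A quick broth result could make a resistant line look unchanged. Losing PonA1 shifts the durlobactam MIC at most twofold in 7H9 at three days, but over sixteenfold on 7H10 agar at five, possibly through the difference in medium.

Prepare 7H10 wells without drug and with doubling concentrations from 1 to at least 128 mg/L. Spot the lines and parent at OD600 0.05, using 15 µL each. Five days later, read the lowest concentration without visible growth. Base your answers on agar, with a repeatable fourfold rise as your working threshold.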